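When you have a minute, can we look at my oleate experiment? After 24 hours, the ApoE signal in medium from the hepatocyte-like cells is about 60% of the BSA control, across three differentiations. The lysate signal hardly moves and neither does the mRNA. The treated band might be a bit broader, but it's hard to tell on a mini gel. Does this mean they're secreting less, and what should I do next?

Possibly, but I'd first check whether the treated ApoE is more sialylated, especially if your antibody is WUE-4. Sialylated ApoE runs more slowly and gives less signal with that monoclonal, so it can mimic reduced secretion even when you integrate the whole band. A broader band with steady mRNA and lysate would fit, although oleate may not alter sialylation and other antibodies may be unaffected.

Split treated and control media, and incubate with broad-specificity neuraminidase or buffer alone for an hour at 37°C before adding sample buffer. Do the same with lysates made without SDS, which can inactivate the enzyme. Run the pairs on a longer 12% gel with an enzyme-only lane and a twofold dilution series of the digested control. Upper bands should collapse, and more enzyme should add no signal. Compare amounts using the digested lanes: if the gap closes, you were seeing a change in detection.

Check recovery too. Three differentiations make the drop credible, but oleate generally promotes lipoprotein secretion and can shift ApoE onto larger, buoyant particles, which are easily lost during spinning or concentration. Put well-mixed, unconcentrated medium straight into reducing sample buffer and run it beside your usual preparation. Also add oleate-BSA to control medium after collection, matching the BSA in its comparator. If the gap closes in unprocessed medium, it was handling, so skip that processing from now on. If adding oleate afterwards lowers the signal, it is interfering with the assay, and delipidating both samples should help.

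If the drop survives, I'd next suspect recapture, since lipid-rich ApoE binds well to surface heparan sulfate and LDL receptors. Repeat with heparin at about 100 µg/ml in both arms, collecting into fresh medium for the last four to six hours, with matched heparin-free wells. If heparin closes the gap, that favours binding or reuptake. If it doesn't, reduced secretion becomes likely despite steady mRNA and lysate, because cells can degrade newly made ApoE instead of secreting it. A pulse-chase would distinguish lower synthesis from intracellular degradation.

In that same experiment, normalise to cell protein or DNA, check LDH release, and measure human albumin and ApoB by ELISA, using an albumin kit that doesn't detect BSA. Falling albumin would suggest general stress and a lower oleate dose, while steady albumin with steady or rising ApoB would support a selective effect. For now, I'd describe the result as less ApoE immunoreactivity in the medium.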